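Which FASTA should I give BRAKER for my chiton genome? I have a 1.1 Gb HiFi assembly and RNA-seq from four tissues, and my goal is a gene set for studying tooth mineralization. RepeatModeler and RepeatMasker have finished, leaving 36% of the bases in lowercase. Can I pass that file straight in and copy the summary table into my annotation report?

Add a tandem pass first. Long satellite arrays can slip past both RepeatModeler's family discovery and RepeatMasker's short-unit search, so BRAKER could receive large repetitive stretches as ordinary sequence.

Hardmask the interspersed repeats in a temporary copy, split it by scaffold, and run Tandem Repeats Finder:

`trf piece.fa 2 7 7 80 10 50 500 -d -h -l 10`

Swap 500 for 2000 on one chromosome, and keep the longer period if it adds appreciable coverage. Convert the hits to zero-based BED, pool them with your RepeatMasker intervals, then sort and merge into `union.bed`. This command makes your BRAKER input:

`bedtools maskfasta -soft -fi original.fa -bed union.bed -fo braker_input.fa`

Whether this improves prediction accuracy is untested, so check that coding exons supported by your RNA-seq stay largely uppercase.

For the report, replace 36% with union length divided by assembly length, showing added tandem bases separately. It may barely move or may rise by tens of points. Quote class ranges after running HiTE too, since pipelines with similar interspersed totals can classify them differently.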